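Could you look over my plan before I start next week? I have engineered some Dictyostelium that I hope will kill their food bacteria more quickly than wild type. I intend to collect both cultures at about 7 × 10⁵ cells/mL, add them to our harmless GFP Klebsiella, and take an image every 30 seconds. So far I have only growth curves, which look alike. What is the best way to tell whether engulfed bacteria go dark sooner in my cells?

I would change your harvest. At that density, expect wild type to finish within six to ten frames, which is very hard to beat measurably. Letting cultures reach 2–5 × 10⁶/mL can stretch the bacterial half-life to around 17 minutes without noticeably harming uptake. The evidence comes from a single amoeba background, so spend next week testing wild type across that range. Settle on the lowest density giving a half-life of 15–20 minutes in actively moving, feeding cells. Then compare both lines side by side, closely matched at that density, and limit your claim to dense cultures.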